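When an antibiotic fails against bacteria in tubing implanted under a mouse's skin, it is tempting to call the drug inactive. But tissue plugs the tube, probably excluding the drug, and splitting the tubing beforehand can reveal activity.

Similarly, a chemical that boosts magnetic resonance signals can fail on soaked fungus yet work after grinding, probably because it then reaches the tightly packed wall polymers. Both weak responses seem to reflect failed delivery.

**Exercise**

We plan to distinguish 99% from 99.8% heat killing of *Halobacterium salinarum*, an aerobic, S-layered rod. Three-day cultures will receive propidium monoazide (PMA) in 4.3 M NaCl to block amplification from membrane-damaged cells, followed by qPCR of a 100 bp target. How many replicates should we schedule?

**Solution**

PMA also needs delivering, and the protein S-layer apparently obstructs it, like the plug or wall. Dead cells then register as survivors. Salt and a short target further weaken suppression, so background will swamp both survival levels. Replication cannot remove that bias.

Mechanical opening would destroy the membranes being measured. Use 2 M NaCl, 25 mM KCl and 15% sucrose, which live cells tolerate, and loosen the layer with 5 mM EDTA for 10 minutes before adding 50 µM PMA. Amplify about 580 bp. Killed cells then shift over 10 cycles, whereas omitting EDTA gives about 6 and keeping the short target about 3. Confirm that live controls barely move, then choose replicate numbers from the scatter among known live and killed mixtures.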